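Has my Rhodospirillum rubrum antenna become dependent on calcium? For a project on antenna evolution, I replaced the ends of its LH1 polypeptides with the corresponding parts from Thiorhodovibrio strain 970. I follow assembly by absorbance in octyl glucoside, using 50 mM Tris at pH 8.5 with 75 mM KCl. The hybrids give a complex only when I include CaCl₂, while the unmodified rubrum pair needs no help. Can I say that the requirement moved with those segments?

First remove the KCl and repeat the comparison at an ionic strength near 0.02 M. Half a litre of suitable buffer takes 2.175 g Tris base and 1.105 g Tris hydrochloride, with no pH back-adjustment.

Ionic strength is half the sum of each ion's molarity times its squared charge, so you are currently near 0.09 M. Even 0.06 M can hide a fragile hybrid's calcium-free assembly. Your native pair offers no reassurance, because wild type can tolerate salt that defeats a hybrid. Avoid the traditional phosphate buffer too, as it is around 0.12 M and precipitates calcium.

Add pigment to the matched hybrids and lower the detergent stepwise from 0.9% to roughly 0.64% to form B820. Keep one portion plain, give another 5 mM CaCl₂, and give a third 15 mM NaCl as its ionic strength control. Cool to 4 °C and measure complex relative to free pigment.

Any calcium-free complex rules out a strict requirement, while a blank means only that none was detected there. The thresholds are tentative, especially across species, so check yours with a salt series.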